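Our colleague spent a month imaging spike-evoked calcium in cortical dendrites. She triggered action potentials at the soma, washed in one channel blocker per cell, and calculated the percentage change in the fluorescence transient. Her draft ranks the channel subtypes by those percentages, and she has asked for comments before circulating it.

The ranking is premature because blockers can reshape the dendritic spike. In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 shrinks it, probably overstating T-type entry, while N-type block broadens it through lost BK activation and increases calcium. Results elsewhere are mixed, so she should image voltage at her own site under each drug. If calcium rises or the spike widens early, she should retest against a baseline with BK blocked by 1 μM iberiotoxin. Shrinkage leaves the share unresolved. Until then, she can report only drug-sensitive fractions.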